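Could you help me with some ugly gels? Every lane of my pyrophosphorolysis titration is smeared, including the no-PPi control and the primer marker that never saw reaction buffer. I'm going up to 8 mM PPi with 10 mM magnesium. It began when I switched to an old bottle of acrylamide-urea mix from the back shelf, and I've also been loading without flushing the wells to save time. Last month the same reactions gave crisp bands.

The old acrylamide-urea mix is my main suspect, with the unflushed wells adding to it. Since the marker smears without ever seeing reaction buffer, you can leave the PPi and magnesium alone for now.

Stored acrylamide hydrolyzes to acrylic acid and urea breaks down into ions, both of which spoil resolution. Urea may also have crystallized out if the bottle got cold. Make fresh mix with 7 to 8 M urea, use fresh APS, and let the gel set for about an hour.

Urea also leaches into the wells within minutes, so samples settle unevenly. Pre-run in fresh 1× TBE for about 30 minutes, until the plates reach 45 to 50 °C, then flush with a syringe immediately before loading and again every few lanes. Heat samples for 3 minutes at 95 °C and load 2 to 4 µL.

I'd make both changes and run the marker with a few leftover samples before repeating the titration. Leave one marker well unflushed if you want to see how much that contributed.

If the marker still smears, try fresh loading dye and another primer aliquot, since degraded primer would affect every lane. If only the high-PPi lanes remain ugly, suspect salt or magnesium pyrophosphate precipitate, so load less and make sure the stop solution supplies at least twice as much EDTA as magnesium.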